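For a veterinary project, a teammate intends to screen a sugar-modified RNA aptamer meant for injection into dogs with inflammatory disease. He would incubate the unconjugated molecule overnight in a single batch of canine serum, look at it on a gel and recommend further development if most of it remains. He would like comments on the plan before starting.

I wouldn't let one batch make that decision. With human sera, the half-life of a 2′-O-methyl/2′-fluoro RNA aptamer can shift more than tenfold, enough to turn a pass into a failure. I suspect dog sera could vary too, and finding out is cheap.

He should set his batch beside at least three separate canine sera, all prepared alike and none heat-inactivated. An overnight endpoint cannot distinguish loss in minutes from loss over a few hours, so he needs duplicate incubations at 37 °C, sampled at 0 and 15 minutes and after 1, 4 and 24 hours. The full-length fractions on a denaturing gel will give half-lives, or minimum values when most of the RNA outlasts the experiment.

Every serum should also be tested with a chemically similar, PEG-free reference, such as pegaptanib's oligonucleotide if the modifications match. That exposes a generally destructive serum, but doing better than the reference doesn't show that his molecule is stable enough for dogs.

If the half-lives are severalfold apart, my first try would be to keep all the sera and report the ranking in each. He should settle on one batch only after seeing them agree.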